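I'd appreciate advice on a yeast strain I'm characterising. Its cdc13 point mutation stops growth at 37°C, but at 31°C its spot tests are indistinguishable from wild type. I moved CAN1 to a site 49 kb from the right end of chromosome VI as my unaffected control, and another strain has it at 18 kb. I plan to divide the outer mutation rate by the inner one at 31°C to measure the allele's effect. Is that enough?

Your control may itself be elevated about fourfold, which would make that ratio badly understate the effect. Spot tests miss the occasional cells whose resection travels 70 kb or more, yet their vulnerable single-stranded DNA can generate most of your mutants.

Keep both sites as test positions, add one near 70 kb, and put the control around 110 kb, since the increase should end near 90 kb. Divide each rate by the CDC13 rate at the same site. Only one allele and arm support these distances, so move the control farther inward if it is still elevated.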